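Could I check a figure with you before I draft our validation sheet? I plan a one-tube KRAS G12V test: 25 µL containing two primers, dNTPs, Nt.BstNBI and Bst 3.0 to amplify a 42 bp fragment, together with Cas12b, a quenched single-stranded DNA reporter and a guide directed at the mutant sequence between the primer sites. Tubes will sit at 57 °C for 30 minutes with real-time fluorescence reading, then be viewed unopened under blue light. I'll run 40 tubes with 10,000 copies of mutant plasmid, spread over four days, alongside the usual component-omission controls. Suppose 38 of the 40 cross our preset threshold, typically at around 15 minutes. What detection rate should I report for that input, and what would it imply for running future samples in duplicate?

Working backwards from a wrong call despite clean controls, my first suspect would be background synthesis, which Bst 3.0 and a nicking enzyme readily produce. However, fluorescence requires Cas12b to recognise the sequence between your primers, which primer artefacts should lack. Background frequent enough to inflate 38 of 40 should also appear in the no-template tubes, so it is an unlikely explanation.

What omission controls cannot see is a failure shared by both duplicates. At 10,000 copies, the misses are not tubes that happened to receive no template. They could be independent mishaps, or reflect a poor mix or run, and two misses cannot settle which. With real samples, both tubes also share any inhibitors. Even a 1% shared failure rate would exceed the predicted duplicate miss rate fourfold.

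Report 95% detection (38/40; exact 95% confidence interval about 83 to 99%) at 10,000 mutant plasmid copies within 30 minutes. If either positive tube counts, duplicates would detect 99.75%, assuming independent failures, or about 97% at the lower confidence limit. Requiring both gives about 90%. Label these as projections for this plasmid input, with genomic sample performance and wild-type discrimination validated separately.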